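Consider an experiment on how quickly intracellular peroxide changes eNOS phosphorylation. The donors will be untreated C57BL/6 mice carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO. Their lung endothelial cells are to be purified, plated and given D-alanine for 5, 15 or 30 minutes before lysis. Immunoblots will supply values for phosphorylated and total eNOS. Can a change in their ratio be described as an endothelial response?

Assigning a response to a cell type requires knowing which cells are present when the stimulus is applied. In the intact mouse, this cross expresses the enzyme in endothelium and in almost every lumbar dorsal root and nodose neuron. Feeding the substrate therefore stimulates both populations. Any outcome that sensory neurons could influence then calls for a repeat with the same allele under Tie2-Cre.

In the present example, the enzyme first receives its substrate in a dish of purified endothelium. No sensory neurons are there to respond. The donors were never treated, so the cells also have no history of induced nerve injury in the animal. A second driver is unnecessary.

The ordinary procedure applies. Verify purity with an endothelial marker, include L-alanine wells, and give D-alanine to Cre-negative cells to control for effects of the amino acid itself. Divide phosphorylated by total eNOS at each time, normalize to the matched control, and count independent isolations as replicates. Report a change that requires both the enzyme and D-alanine as an endothelial response.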